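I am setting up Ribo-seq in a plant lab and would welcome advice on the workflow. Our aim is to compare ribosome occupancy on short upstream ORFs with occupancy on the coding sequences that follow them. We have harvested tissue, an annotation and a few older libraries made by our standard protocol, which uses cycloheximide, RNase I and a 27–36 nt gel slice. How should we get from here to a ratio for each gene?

The change that matters most is widening your slice to about 20–38 nt. Ribosomes inferred to have an empty A-site protect only about 21–25 nt, and cycloheximide does not eliminate them. These fragments can be overrepresented at start codons, across roughly the first 25 codons, at stops and in leaders. A short uORF contains little else, so losing them probably lowers your ratio, even in libraries that look excellent.

1. Titrate RNase I until sucrose gradients show both monosome and disome peaks. Recover 20–38 nt from the former and 50–75 nt from the latter.
2. For every read length, plot both ends around stop codons to set your size classes. Short and long footprints should have matching 5′ ends, with 3′ ends about 8–12 nt apart.
3. Verify three-nucleotide periodicity in the short class. Normalize each class separately and look for relative enrichment of short reads at starts, early codons and stops. A small short-read peak is normal.
4. Return to the counts and compute per-codon density in each region for short, long and pooled reads. Divide pooled uORF density by pooled main-ORF density. Ignoring disomes, this is the long-only ratio multiplied by (main-ORF long fraction ÷ uORF long fraction).
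5. Treat disomes separately, since they build up at many conserved uORF stops. Collided pairs have 5′ ends about 30 nt upstream of the terminating monosome's 5′ end. Offsets of 33 and 36 nt indicate gaps of one and two codons.

For the older libraries, state the size window and say that true relative occupancy is probably higher, though possibly not by much. No universal correction factor exists, and trimming start and stop peaks leaves any early-codon bias.

The uORF bias has not been tested directly. The positional evidence comes largely from one lab and other labs' findings vary, so let steps 3 and 4 decide for your material.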